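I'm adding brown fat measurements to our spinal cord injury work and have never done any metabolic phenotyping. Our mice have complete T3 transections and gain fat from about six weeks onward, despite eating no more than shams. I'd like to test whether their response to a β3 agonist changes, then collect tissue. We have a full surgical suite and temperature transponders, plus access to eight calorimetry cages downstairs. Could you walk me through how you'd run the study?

I'd measure oxygen consumption after CL-316,243 in awake mice, using your calorimetry cages. The drug acts directly on adipocytes, so it stimulates the tissue even though a T3 lesion disrupts descending sympathetic control. Start with about ten injured mice and ten shams at eight weeks, plus spares for attrition. A four-week cohort would show whether any defect precedes the fat gain.

Implant transponders over the interscapular fat at least a week ahead, and spare that pad's nerves and vessels during laminectomy, since surgical damage could mimic your phenotype. House both groups at the same temperature, including postoperative warming, because extra warmth alone reduces brown fat capacity.

Run four injured mice and four shams at a time. Have the facility calibrate the analyzers, then allow two or three days of acclimation with food and water within easy reach. Test at 30°C, which minimizes baseline thermogenesis and protects injured mice from hypothermia. On the test morning, express bladders, handle shams similarly, remove food and record for three hours. Inject saline subcutaneously and record for four more hours, sampling at least every five minutes. Repeat the next day with 1 mg/kg CL-316,243 (0.2 mg/ml at 5 ml/kg), injecting away from the transponder. Check bladders afterward, because β3 agonists relax the detrusor.

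Your main outcome is the rise in oxygen consumption over saline, with interscapular temperature as support. Analyze it per mouse with lean or body mass as a covariate, since dividing by weight misleads when body composition differs. If movement obscures the response in a pilot, acclimate longer and compare quiet periods. Pentobarbital, the usual fallback, depresses the circulation and breathing that supply brown fat with oxygen. Your injured mice may compensate less well than shams, making normal tissue look defective. Also avoid isoflurane, which suppresses brown fat thermogenesis.

Collect tissue a week later so that acute drug effects have faded. Weigh the interscapular, inguinal and gonadal fat. If the response was reduced, digest some fresh brown fat with collagenase and measure its oxygen consumption before and after CL-316,243. Fix half the remaining tissue for histology and tyrosine hydroxylase staining and freeze the rest. Report UCP1 protein per whole depot, which reflects capacity better than mRNA does. Normal UCP1 and cell respiration would point to a cause outside brown fat, such as oxygen delivery.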